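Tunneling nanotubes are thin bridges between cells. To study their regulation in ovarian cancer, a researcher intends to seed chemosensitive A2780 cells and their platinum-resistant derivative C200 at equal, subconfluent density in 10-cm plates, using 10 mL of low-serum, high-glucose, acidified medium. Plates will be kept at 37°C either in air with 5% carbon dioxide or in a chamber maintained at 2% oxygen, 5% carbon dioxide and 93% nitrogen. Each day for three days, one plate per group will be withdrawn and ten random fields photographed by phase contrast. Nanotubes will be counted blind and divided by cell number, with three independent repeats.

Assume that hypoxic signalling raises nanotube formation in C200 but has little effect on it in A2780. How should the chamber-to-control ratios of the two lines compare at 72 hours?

The comparison requires that the cells actually experience different oxygen levels. Ten millilitres in a 10-cm plate is about 1.8 mm deep, and respiration lowers oxygen at the bottom. As a rough estimate, diffusion from air can supply 30 pmol per square centimetre per second, whereas a subconfluent culture uses about 1 to 3. Controls should therefore remain well oxygenated. Chamber cells may sit appreciably below 2%, which strengthens the hypoxic signal, while high glucose supports glycolysis. Erasing the contrast would require much denser cultures than this growth-limiting medium is likely to produce.

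Timing is another consideration. The medium takes a few hours to equilibrate, and opening the chamber to remove plates admits some oxygen. These intervals are short against 72 hours, and each imaged plate is withdrawn only once, so promptly photographed nanotubes should reflect the sustained exposure.

The lines may also grow differently, changing the opportunities for cells to connect. Dividing by cell number removes the main effect, and comparing each line with its own control removes baseline differences. A residual spacing effect would need a large, line-specific density change under hypoxia to hide the response, and nothing given suggests one.

At 72 hours, the chamber-to-control ratio of nanotubes per cell should therefore be above 1 for C200 and close to 1 for A2780, making the C200 ratio the larger. The assumption does not fix the size of the increase, and the ordering holds regardless of which line has more nanotubes in air.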